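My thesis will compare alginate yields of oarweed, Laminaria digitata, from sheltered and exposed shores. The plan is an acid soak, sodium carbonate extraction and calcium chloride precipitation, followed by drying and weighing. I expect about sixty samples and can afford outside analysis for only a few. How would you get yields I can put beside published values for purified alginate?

Spend that budget on one composition check. Sugar kelp extracted with very dilute acid or alkali gives calcium pellets low in mannuronic acid, whose weight in all likelihood overstates yield, and some alginate stays dissolved. Your species and carbonate method differ, so your pellets may be fine.

Precipitate a representative extract in triplicate and wash half of each pellet. Get dry mass and ash for both halves. Have fucose, mannuronic acid and guluronic acid measured in the halves and supernatants, with a known alginate hydrolysed alongside for recovery. Meanwhile, call your weights "CaCl₂-precipitated solids" and hold off on the literature comparison.

If the washed pellets come back alginate-poor, or uronic acids remain in solution, add four volumes of ethanol to the supernatant. The first option to try is then 100 × precipitate dry mass × recovery-corrected sum of both uronic fractions × 0.907 ÷ dry seaweed mass, added across both precipitates.

If they come back as nearly all calcium alginate with little lost to the liquid, skip routine sugar analysis, and wash and weigh all sixty.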